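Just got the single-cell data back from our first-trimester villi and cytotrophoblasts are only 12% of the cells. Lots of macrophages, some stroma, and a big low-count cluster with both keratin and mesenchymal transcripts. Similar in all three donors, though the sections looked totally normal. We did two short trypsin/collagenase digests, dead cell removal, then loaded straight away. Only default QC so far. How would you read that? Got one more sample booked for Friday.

I'd read that as a preparation bias, given normal sections and the same result in three donors. My best bet is incomplete release. Short digests can shed syncytium and free surface macrophages and stroma from cut ends, while leaving much of the cytotrophoblast attached. Next would be trophoblast damage or loss during cleanup, particularly with annexin-based dead cell removal, which can also capture live, fusing trophoblasts.

The low-count cluster is probably syncytial debris and ambient RNA, so I wouldn't interpret it as EMT. Doublets usually have higher counts. Before Friday, check its position on the barcode rank plot and compare it with the empty droplets. A similar profile, with CGA and CSH1 and few intronic reads, suggests debris, whereas high mitochondrial reads with PAGE4 or TP63 suggest damaged cytotrophoblasts. Run CellBender or SoupX, remove poor barcodes and doublets, and recalculate, since that cluster is inflating your denominator. Genotypes, or XIST and Y genes in a male placenta, will show whether the macrophages are maternal.

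On Friday, wash the villi thoroughly and start with three or four sequential 15 to 20 minute digests in 0.25% trypsin with 0.1 mg/mL DNase I at 37°C, adding rounds until the yield of intact cells falls. In early rhesus villi, the richest, purest trophoblast fractions can come after roughly one to three hours of digestion. Human timing may differ, so quench each immediately, keep it on ice and inspect it separately, leaving out any early ones that are mostly debris. Longer digestion induces stress genes, so check for those in the analysis. If you want stroma too, digest the remainder briefly in collagenase and add back a controlled share. Skip dead cell removal if viability exceeds about 85%, and use Percoll if debris remains heavy.

Fix the leftover tissue and save aliquots before and after cleanup for CK7 and vimentin staining, scoring double-positive cells separately because CK7 alone can overstate purity. Cytotrophoblasts still on the villi mean underdigestion, while a drop between aliquots implicates cleanup. A quick EGFR and CD45 flow stain before loading would tell you whether to deplete leukocytes.

Snap-freeze some undigested villi too, as single-nucleus sequencing is your fallback and captures syncytium much better. Treat Friday's sample as a separate batch, and take true cell proportions from the sections.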